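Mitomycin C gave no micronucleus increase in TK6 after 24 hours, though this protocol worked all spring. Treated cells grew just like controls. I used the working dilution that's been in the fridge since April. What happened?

Your mitomycin C has almost certainly gone off. In solution it is only dependable for a week or two in the fridge, and light or mildly acidic water speeds its decay. An effective dose normally slows TK6 growth as well as inducing micronuclei, so losing both says the cells saw little active drug and makes staining or scoring an unlikely explanation.

For the next run, I'd do the following.

1. Dissolve a new vial at 0.5 mg/mL in sterile water, making sure it has all gone into solution. Many vials contain sodium chloride or mannitol as filler, so calculate from the stated drug content rather than weighing the powder.
2. Freeze single-use aliquots in the dark, preferably at −80 °C, and replace them every few months. Check for crystals after thawing, and make working dilutions on the day.
3. Run your spring concentration, half and double that, and a vehicle control, leaving everything else unchanged. For 24 hours in TK6, roughly 20 to 100 ng/mL is usual. Add a culture with the April dilution if you want confirmation, then send the rest to cytotoxic waste.
4. Count the cells at harvest. Slower growth with fresh drug alone will give you a good indication before you read any slides.

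If fresh drug also leaves growth untouched, check the dilution arithmetic and units first, then whether the controls are still doubling about every 12 to 16 hours, since poorly cycling cells will hide both effects. Should growth be sluggish, or the culture have been running since spring, test for mycoplasma and thaw an early-passage vial. A second positive control, such as vinblastine, will help separate a drug problem from a cell problem.

Any test compounds that relied on this positive control will need repeating, because their negatives can't be trusted. It's also worth plotting your mitomycin C results since April, as a gradual decline would show whether any earlier runs slipped below your acceptance range.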